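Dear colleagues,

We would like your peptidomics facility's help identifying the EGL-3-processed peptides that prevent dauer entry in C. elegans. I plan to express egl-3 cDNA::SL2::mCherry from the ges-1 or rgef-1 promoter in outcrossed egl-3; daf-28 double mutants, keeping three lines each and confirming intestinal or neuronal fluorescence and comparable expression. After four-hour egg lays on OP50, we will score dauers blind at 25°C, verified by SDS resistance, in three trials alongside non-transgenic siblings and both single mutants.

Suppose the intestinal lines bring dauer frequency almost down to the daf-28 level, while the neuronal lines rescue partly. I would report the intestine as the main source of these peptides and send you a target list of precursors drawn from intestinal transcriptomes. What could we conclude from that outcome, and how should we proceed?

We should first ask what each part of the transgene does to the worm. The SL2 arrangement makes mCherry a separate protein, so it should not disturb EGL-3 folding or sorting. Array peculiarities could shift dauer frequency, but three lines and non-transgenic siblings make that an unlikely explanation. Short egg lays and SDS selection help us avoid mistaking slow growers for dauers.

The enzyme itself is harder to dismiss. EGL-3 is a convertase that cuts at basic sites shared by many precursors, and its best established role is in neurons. Must it stay in the cell that makes it? As a secretory protein, it might not. Logic takes us no further, but experimental results suggest that intestinal expression can strongly suppress dauer even when the key precursors are detectable only in neurons. That evidence is limited, and results differ among labs and phenotypes, so we must check.

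Our controls would not reveal it. SL2 leaves mCherry in the intestine wherever EGL-3 goes. All three lines would share the effect, while siblings, single mutants and SDS confirm only that rescue is real.

We should therefore claim only that intestinal enzyme suffices, retain neuronal precursors on the list, and remove endogenous egl-3 separately from intestine and neurons in daf-28 animals to see where it is required.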